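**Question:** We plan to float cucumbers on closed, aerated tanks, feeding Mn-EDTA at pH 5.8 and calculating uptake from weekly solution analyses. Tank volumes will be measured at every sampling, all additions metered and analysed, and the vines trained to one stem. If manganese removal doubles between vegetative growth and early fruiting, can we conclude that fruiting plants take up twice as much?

**Best answer:** Most people would worry about transpiration concentrating the solution, but your measured volumes take care of that.

My concern is that everything removed gets a single label. When several things feed a tally, it overstates the one you care about, and if their shares vary, comparisons fail too. Water microbiologists meet this when they count every colony surviving a disinfectant as a mycobacterium. Other survivors swell the count most in stagnant taps, so sites get ranked wrongly.

Your manganese removal is the colony count, and your growth stages are the sites. A growing loss outside the plants would look just like a growing appetite.

So no, you couldn't conclude that. Across closed systems, between none and more than half of depleted manganese isn't found in the crop, and big gaps occur even with chelate at your pH. In floating cucumber, limited evidence suggests that a small vegetative gap can reach about half at early fruiting. Precipitation and microbial oxidation are plausible but unconfirmed.

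Harvest plants at the start and end of each stage. Dry, weigh and analyse young leaves, mature leaves, stems, fruit and roots, without presuming that roots explain any shortfall. Uptake is the increase in summed mass times concentration. Failing that, report removal as an upper limit, with no blanket correction.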